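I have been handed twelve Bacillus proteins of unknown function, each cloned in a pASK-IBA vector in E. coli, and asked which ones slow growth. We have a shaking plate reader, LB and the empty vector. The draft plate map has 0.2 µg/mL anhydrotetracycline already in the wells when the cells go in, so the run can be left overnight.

I need to change when the inducer goes in. Anhydrotetracycline present from inoculation can slow cells carrying just the empty vector, even when plasmid-free cells tolerate it. Against that sluggish reference, I could overlook a real inhibitor.

I will start three independent cultures per plasmid at OD600 0.05 without inducer. As each reaches 0.5, I will divide it between two wells, adding 0.2 µg/mL inducer to one and solvent to the other. Those densities are cuvette values, so I must calibrate the reader first.

I will read every half hour for four hours, checking that the signal stays linear. My score is log2(OD at two hours / OD at induction), induced minus uninduced. Candidates scoring reliably below the empty vector are inhibitory.

Support for 0.5 is narrow, and wells aerate differently from flasks, so the two empty-vector curves must overlap before I rank anything. If they separate, I will dose lower or later and confirm expression. With so few doublings left, a negative will not exclude a mild effect.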